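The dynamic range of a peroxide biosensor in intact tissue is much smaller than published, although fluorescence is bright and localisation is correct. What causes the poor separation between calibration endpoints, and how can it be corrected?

Most likely, the calibration reagents are not fully reducing and oxidising the sensor. Intact tissue slows penetration, and catalase and peroxidases consume peroxide before it reaches deeper cells.

Use small pieces, with vacuum infiltration for plants or perfusion for animal tissue. Start with fresh 10 mM DTT and, separately, 1 to 100 mM peroxide, imaging until neither more time nor a higher dose increases the response. Wash well if treating sequentially. For roGFP-based probes, 1 to 2 mM dipyridyl disulfide gives an oxidised endpoint that catalase cannot undermine. In leaves with altered redox balance, DTT can oxidise HyPer7, so check that it lowers the ratio relative to mock. If it doesn't, test ascorbate peroxidase targeted to the sensor's compartment, without DTT, as your minimum.

The next candidate is optical compression. Even with a bright sensor, one channel becomes dim at each endpoint, so autofluorescence can matter. Subtract background from identically treated tissue lacking the sensor, exclude saturated pixels, and image at a shallow, fixed depth.

The published range may also be an unfair benchmark, since purified protein measured at optimal wavelengths usually outperforms tissue imaged with fixed laser lines.

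To distinguish these, measure both endpoints in purified sensor or a fresh, desalted extract on the same microscope. A wide range implicates delivery or tissue background, and a stronger response at the tissue's cut edges favours delivery. A narrow range points to your optics or the sensor itself. A small but reproducible range is usable, but if the endpoints never saturate, report ratios against matched controls.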